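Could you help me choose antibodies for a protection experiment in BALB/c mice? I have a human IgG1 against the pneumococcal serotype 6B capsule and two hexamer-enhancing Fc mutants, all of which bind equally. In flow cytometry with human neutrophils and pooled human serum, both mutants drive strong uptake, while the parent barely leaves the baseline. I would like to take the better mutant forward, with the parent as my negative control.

Repeat the screen with BALB/c serum before assigning those roles. A parent that looks nearly inactive in human serum can drive phagocytosis with mouse complement and protect mice, so your curves may overstate the mutants' advantage in animals.

1. Keep the human neutrophils. Run 2.5% BALB/c serum alongside 2.5% IgG/IgM-depleted human serum. This little mouse serum usually suffices, so raise it only if a positive control barely exceeds background.
2. Titrate all three antibodies twofold from 8 µg/mL. Opsonize fluorescent bacteria for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix.
3. For each serum, include no antibody, an irrelevant IgG1, and every candidate in heat-inactivated serum (56°C, 30 minutes).
4. Using raw mean fluorescence within each serum, divide the parent concentration by the mutant concentration giving equal uptake.

Choose from the mouse curves, favoring a mutant active in both sera. Make an irrelevant IgG1 your negative control. Evidence for this species difference is limited, so check it by giving mice the parent at the mutant's dose and about three times higher.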